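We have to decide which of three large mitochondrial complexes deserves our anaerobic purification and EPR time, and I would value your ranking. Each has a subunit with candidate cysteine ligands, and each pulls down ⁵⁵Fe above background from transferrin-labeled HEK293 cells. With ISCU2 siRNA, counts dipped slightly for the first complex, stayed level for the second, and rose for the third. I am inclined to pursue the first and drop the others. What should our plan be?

Resin counts include both iron in the complex and stray iron, and ISCU2 depletion can move these in opposite directions. Clusters are lost, but the cells import extra iron, which builds up in mitochondria and probably co-purifies as aggregates. All three of your patterns are therefore compatible with a real cluster, so drop nothing yet. Subtracting a knockdown-matched control is not a validated repair.

Rank the candidates by depleting their ligating subunits. For each complex, tag a different subunit, silence the proposed ligand donors for all its clusters, and repeat the labeling beside an unrelated mitochondrial bait with the same tag. Require similar lysate ⁵⁵Fe per milligram in every condition, then divide resin counts by input protein. Give priority to complexes whose counts fall toward the unrelated bait's level. Blot for bait and partners, because a particle that falls apart makes the drop harder to assign. EPR can then address cluster type.

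The rise is thinly documented and not seen by every lab. Check yours by counting lysate and control resin with and without ISCU2 siRNA.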